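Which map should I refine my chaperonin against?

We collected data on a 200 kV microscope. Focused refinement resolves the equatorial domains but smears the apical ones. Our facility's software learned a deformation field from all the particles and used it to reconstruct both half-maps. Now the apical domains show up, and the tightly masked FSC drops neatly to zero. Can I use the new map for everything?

Best answer: First recompute the FSC from unfiltered half-maps without a mask, for both reconstructions. Your halves share a deformation model, which can correlate their noise, and a tight mask hides whatever lies in the solvent.

A high-frequency plateau, bump or rise found only in the new reconstruction suggests overfitting. In that case, use it just for restrained fitting of the apical domains, low-pass filtered to their local resolution, which must be clearly coarser than the anomaly. Refine the whole chaperonin against the focused map. A clean curve supports using the improved map, without proving it unbiased.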